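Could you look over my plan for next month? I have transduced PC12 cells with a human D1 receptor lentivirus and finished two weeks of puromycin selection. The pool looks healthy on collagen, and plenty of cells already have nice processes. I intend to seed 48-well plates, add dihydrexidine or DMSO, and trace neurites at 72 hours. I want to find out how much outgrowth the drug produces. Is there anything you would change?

The processes you see before dosing are the detail that matters. PC12 cells secrete dopamine, and you have given them a receptor for it, so they are probably stimulating themselves. Further selection will not cure that, and growth in your DMSO wells could conceal the drug's effect.

Move the culture into 10 µM haloperidol now or, preferably, transduce again with it present from the start. Keep it in at every passage and at seeding. A day after seeding, rinse it out thoroughly, because leftovers would make dihydrexidine look less potent.

Rinsing alone lets the sprouting return, so give every assay well 10 µM reserpine for the full 72 hours. This empties dopamine stores while leaving D1 available. Your answer is neurite length per cell with reserpine and dihydrexidine, minus that with reserpine and DMSO.

These concentrations rest on a single engineered line, so pilot the rinses and any reserpine pretreatment first. Include 10 µM SKF81297 under reserpine. Outgrowth in those wells by 48 hours tells you that the quiet cells can still respond.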